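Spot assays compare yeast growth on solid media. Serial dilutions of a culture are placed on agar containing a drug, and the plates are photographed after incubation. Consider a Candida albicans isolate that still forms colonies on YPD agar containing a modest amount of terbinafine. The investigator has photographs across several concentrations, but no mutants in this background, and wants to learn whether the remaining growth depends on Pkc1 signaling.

The most consequential decision is which kinase inhibitor goes into the agar. With terbinafine, use staurosporine. Cercosporamide is more selective, but it can leave terbinafine sensitivity apparently unchanged, although genetic impairment of Pkc1 increases that sensitivity. It has also been reported to protect hypersensitive mutants from the drug. Its success with fluconazole and fenpropimorph offers no assurance, because drugs acting on one pathway can differ in their compatibility with an inhibitor.

1. Prepare plates containing staurosporine alone in twofold steps from about 5 to 1,000 ng/mL. Select the highest concentration that leaves growth nearly normal, at around 90% of the control. Do not assume that a broth dose transfers to agar.
2. Pour two terbinafine series, one with the selected dose and one with matching solvent. Include terbinafine-free plates, concentrations that reduce growth by less than half, and clearly inhibitory concentrations.
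3. Spot equal volumes of the same culture dilutions on every plate. Photograph them after 48 hours at 30°C.
4. Score each plate against the terbinafine-free plate from its own series. Greater loss of growth in the staurosporine series indicates sensitization.
5. Examine the strongly inhibitory plates. Better growth with the kinase inhibitor indicates antagonism.
6. Before accepting an absence of sensitization, confirm that the inhibitor enhances micafungin. This establishes activity only. To assess compatibility, also spot a terbinafine-hypersensitive strain if one can be obtained. If the inhibitor rescues it, the negative result says nothing about Pkc1, and another inhibitor is needed.

These checks matter because the evidence for cercosporamide's failure is limited, and the proposed inactivating interaction between the compounds is unproven. A parallel cercosporamide series will show how it behaves on the chosen medium. Finally, staurosporine acts on many kinases, so sensitization implicates Pkc1 provisionally until it is confirmed genetically in the isolate.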